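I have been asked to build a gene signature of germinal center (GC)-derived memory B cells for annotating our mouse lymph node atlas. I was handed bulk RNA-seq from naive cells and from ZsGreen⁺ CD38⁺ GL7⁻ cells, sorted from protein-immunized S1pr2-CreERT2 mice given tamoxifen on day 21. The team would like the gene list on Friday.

A signature from these libraries could mislabel our atlas. Even this late, the driver marks activated cells that become memory outside GCs, possibly half the sample. I need a fresh sort from mice also carrying Vav-tTA and tetO-H2B-mCherry, with doxycycline from day 18 so that division dilutes mCherry. I will contrast dim, mostly GC-derived green memory with its bright counterpart. Isotype gating would drop real GC progeny, and bait could concentrate contaminants. Since other groups' findings vary, I will confirm heavier mutation in the dim fraction before choosing genes.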